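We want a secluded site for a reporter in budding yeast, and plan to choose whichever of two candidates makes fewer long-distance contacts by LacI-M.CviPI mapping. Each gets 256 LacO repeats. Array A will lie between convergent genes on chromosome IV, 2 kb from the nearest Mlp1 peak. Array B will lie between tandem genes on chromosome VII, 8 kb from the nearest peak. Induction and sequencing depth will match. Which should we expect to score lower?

You would be comparing two sensors that have different amounts of slack between them and a fixed support. When a sensor leaves a lasting mark on whatever it meets, its tally reflects how far it roams as well as how many neighbours there are. The one with less slack can look lonely in equally crowded surroundings.

Your supports are nuclear pores, whose attachment sites show up as Mlp1 peaks, and A has a quarter of B's slack. Expect A to score lower, perhaps a few tens of contacts or fewer against a hundred or more. You might then pick it as the secluded region when you have mostly measured the spacing of your insertions. Local methylation may well look equally good in both strains, making the comparison seem fair.

Arrays within roughly 3 kb of a pore site report several-fold to over tenfold fewer distant contacts than those 6–9 kb out. Restricted motion is the probable reason, though it hasn't been measured directly, and local context may contribute.

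Before ranking the regions, move array A to about 8 kb from its peak, making sure that this doesn't bring it near another on the far side. Map both against an array-free control, count partners beyond 30 kb or on other chromosomes, and list the distance to the anchor beside each total. Treat region A as the less connected only if its count stays low at matched spacing.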